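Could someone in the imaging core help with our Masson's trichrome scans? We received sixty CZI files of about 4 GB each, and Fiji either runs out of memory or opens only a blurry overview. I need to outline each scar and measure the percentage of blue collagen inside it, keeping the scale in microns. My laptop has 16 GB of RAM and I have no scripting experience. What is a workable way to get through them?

Use QuPath, which is free and should handle these scans on your laptop without scripting. It loads only the tiles you need, whereas Fiji tries to load the whole image. The blurry overview is just a low-resolution layer of the CZI.

Put the files on an SSD with room for all 240 GB, create a project, and drag them in as Brightfield (other). Check that the Image tab shows a pixel size in microns, which should import automatically. Outline each scar with the polygon or brush tool, leaving out epidermis and folds, and assign it a class called Scar.

Next, open Classify, Pixel classification, Train pixel classifier. Mark small examples of Collagen, Other tissue and empty space, assigning the last to Ignore*. Start at about 1 to 2 µm per pixel, and use Load training to include five or six slides spanning your palest and darkest staining. Train on duplicate images to keep these marks out of your results. When the overlay looks right, save the classifier and use it unchanged throughout.

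For each slide, load the classifier, select the scar, click Measure and save. Then use Measure, Export measurements, choosing annotations, to get one spreadsheet with areas in µm². The reported collagen percentage excludes ignored space, so divide collagen area by annotation area if you want the percentage of the entire outline. Take three slides all the way through first, and mask image names so that you outline blind.

If the files will not open, which can happen with CZI compression on Apple silicon Macs, use a core Windows workstation. Alternatively, crop each scar in ZEN lite, export it as a TIFF and use Color Threshold in Fiji, entering the exported pixel size under Set Scale.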